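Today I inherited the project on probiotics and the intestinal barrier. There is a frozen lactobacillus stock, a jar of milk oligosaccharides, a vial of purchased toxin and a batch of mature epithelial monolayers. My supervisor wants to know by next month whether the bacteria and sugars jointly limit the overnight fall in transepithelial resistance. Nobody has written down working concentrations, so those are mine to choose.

The choice that matters most is how few bacteria to add. They will multiply all night, and cooperation with the sugars can be greatest near 10⁵ cfu/mL yet gone beyond 10⁷. That figure has little backing across strains, so I need my own curve.

I'll wash off the broth and dilute tenfold from 10⁸ down to 10³, running every level with and without a sugar concentration that barely protects alone. Treatments go onto the cells two hours before toxin. Sugars alone, medium alone and a 20% MRS broth reference also get toxin.

With R as the fraction of baseline resistance remaining, protection is 100 × (R_treated − R_toxin)/(R_MRS − R_toxin). I want the level where the pair beats the sum of its parts by most, and I want to see it twice.

Could a cheaper pilot find it? Bacteria alone could point me about a hundredfold too high. Leaving out toxin would let excessive doses pass as harmless. Screening out acidic wells could discard the winners, which may finish around pH 5.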